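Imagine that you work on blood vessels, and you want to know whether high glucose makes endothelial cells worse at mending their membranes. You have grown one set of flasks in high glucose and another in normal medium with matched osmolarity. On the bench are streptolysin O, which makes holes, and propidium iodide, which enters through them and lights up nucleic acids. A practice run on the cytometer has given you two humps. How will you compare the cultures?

Most of you would pick a dose, wait five minutes and draw a line between the humps. That catches a cell that fails completely. But think about one that almost succeeds. It takes in a trickle of dye, probably through a few leftover pores, and stays below your line. The whole left hump could slide to the right without changing your answer. And with a light injury and that much time, slow cells may finish anyway.

So make them hurry. Let the toxin bind for five minutes on ice, at several doses, starting with 50 to 300 nanograms per milliliter and adjusting for your lot. Give them calcium at 37 degrees for just one or two minutes. Keep a five-minute set too, to see whether they get there eventually. Put them back on ice, and only now stain for five minutes, or you will label wounds that later healed.

Here is the part to remember. Draw your line against the right edge of the cells that never saw toxin, at the 99th percentile once dead cells are excluded. Check that edge for both cultures, and don't move it between doses. Call the percentage above it P with toxin and P₀ without. At each dose, 100 × (P − P₀)/(100 − P₀) gives your percentage incompletely resealed.

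Next, stack the histograms and follow the dim median. Use cells wounded without calcium to define fully bright, and count the in-between cells separately. Compare cultures where most controls still cope but some are failing. Without calcium, both cultures should be equally leaky, even below saturation, or you may just be wounding one harder.

Will this hold for endothelium? The evidence comes from fibroblasts, and labs don't all agree, so try both lines on your data and confirm by imaging attached cells.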